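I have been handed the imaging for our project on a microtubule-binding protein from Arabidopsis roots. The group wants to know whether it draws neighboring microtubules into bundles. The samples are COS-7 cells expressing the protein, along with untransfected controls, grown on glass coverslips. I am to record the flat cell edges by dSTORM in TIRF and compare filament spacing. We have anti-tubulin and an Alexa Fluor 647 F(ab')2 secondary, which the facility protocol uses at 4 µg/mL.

The usual approach is to stain with a few µg/mL of secondary, and its flaw is that this can swamp single-molecule imaging in intact plant roots. There the wall restricts TIRF, so the light must go deeper and excites out-of-focus dye on top of autofluorescence. Heavily labeled bundles add overlapping blinks. For roots I would hold the primary near 1 µg/mL and titrate the secondary toward 0.04-0.1 µg/mL, stopping before filaments broke up. Labs have had mixed results with that, so I would check it on the tissue itself.

Here, though, only the protein comes from a root. The specimen is a thin animal cell lying directly on glass. It has no wall, TIRF reaches the microtubules at its edge, and no tissue glows above them. A hundredfold dilution would risk gaps in the very filaments I need to trace. I will follow the facility protocol.

1. I will fix, quench, permeabilize and block both sets of coverslips together.

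2. I will apply the primary as usual, wash, and add the secondary at 4 µg/mL. Then I will wash again and postfix.

3. I will add beads for drift correction, mount in fresh switching buffer, and record about 30,000 frames in TIRF, with blinks lasting two to three frames.

4. I will look through the first movie for well-separated blinks, as in any run, then fit the events, correct drift and estimate precision from the photon counts and background.

5. I will confirm that single microtubules are continuous and roughly 50-60 nm wide with their antibody coat.

6. I will draw profiles across neighboring filaments and compare peak-to-peak distances between expressing cells and controls, using identical analysis settings.

Nothing about these samples calls for a change in staining, so I can book the microscope.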